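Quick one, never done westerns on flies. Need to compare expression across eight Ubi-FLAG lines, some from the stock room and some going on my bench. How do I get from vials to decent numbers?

Grow all eight lines together at 25°C for a generation first, since rearing conditions affect expression, and match transgene copy number. Stock rooms are often at 18°C, where some Ubi-driven proteins are more abundant, so those lines could look misleadingly strong.

- Freeze five males, three to five days old, from each of three vials per line, plus an untagged control.
- Grind directly in 100 µl of hot 2x Laemmli buffer to stop proteolysis, heat at 95°C for five minutes, and spin.
- Load 10 µl, avoiding the fat, with one replicate of every line per gel.
- Probe with M2 anti-FLAG at 1:1,000 and a fluorescent secondary, or use unsaturated ECL.
- Normalize to total protein, then to a pooled sample run on every gel.

Run a twofold dilution series of that pool first to find the linear range.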